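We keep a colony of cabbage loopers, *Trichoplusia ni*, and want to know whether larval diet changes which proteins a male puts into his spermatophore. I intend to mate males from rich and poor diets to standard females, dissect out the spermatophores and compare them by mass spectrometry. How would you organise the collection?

Dissected spermatophores can carry female proteins that you would credit to him. In *Spodoptera exigua*, a male separated five minutes into copulation completes his spermatophore outside the female, so test whether your loopers do too.

Gently part a few pairs from each diet at five minutes, keep the males alive in clean cups, and compare what they produce with naturally formed spermatophores. If they are complete, collect that way. Otherwise, dissect immediately after mating. Either way, freeze promptly and extract with protease inhibitors, because his own enzymes may cleave proteins.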